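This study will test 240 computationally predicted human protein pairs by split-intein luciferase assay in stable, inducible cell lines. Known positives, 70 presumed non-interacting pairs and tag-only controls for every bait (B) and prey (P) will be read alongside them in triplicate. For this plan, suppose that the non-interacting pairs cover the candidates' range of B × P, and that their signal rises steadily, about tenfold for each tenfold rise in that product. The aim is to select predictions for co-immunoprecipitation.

Pair signals will be normalized by simple division. That correction misleads when background grows more slowly than the divisor, as in transiently transfected HEK 293T cells, where it gains only about fivefold per tenfold gain in B × P. Pairs with strong tag-only signals are then pushed too far down, and scores should come from a log-log line fitted to negatives.

Here the non-interacting pairs keep pace with B × P throughout the relevant range. Their log-log slope is about one, so division removes the trend, and distance above a fitted line would put the candidates in essentially the same order.

The analysis will proceed as follows.

1. We will average the triplicates to obtain S for each pair, B for each bait and P for each prey, using readings from the same experiment.

2. We will calculate R = S/(B × P) for all candidates, positives and negatives.

3. We will divide each R by the median R of the 70 negatives. This leaves the order intact and makes the values easy to read, with one representing typical background and ten representing a tenfold excess.

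4. We will place the threshold at the 95th percentile of the negatives. This is a practical choice that gives roughly 95% specificity, so some false positives are to be expected among the selected pairs.

5. We will report the fraction of known positives that pass, to show how readily the assay misses real interactions. Predictions below the threshold will be listed as undetected, since a low signal does not rule out binding.

6. We will tabulate S, B and P beside each normalized value so that readers can reproduce the calculation.

Predictions above the threshold will advance to co-immunoprecipitation in descending order of the ordinary ratio.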